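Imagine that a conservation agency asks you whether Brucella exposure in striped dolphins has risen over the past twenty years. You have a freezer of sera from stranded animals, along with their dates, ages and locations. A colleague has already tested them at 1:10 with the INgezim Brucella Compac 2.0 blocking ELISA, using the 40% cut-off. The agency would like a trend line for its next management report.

Before you draw that line, ask what made each sample positive. A blocking assay needs no species-specific conjugate, so borrowing the livestock protocol feels safe. Yet concentrated dolphin serum can impede the kit's antibody even without exposure, probably through nonspecific or cross-reactive binding. Expect false alarms in somewhat under a tenth of unexposed dolphins at 1:10, and nearer a quarter at 1:5. They raise your baseline and can flatten a real trend.

Your starting point should be 1:20, which means 5 µL of serum plus 95 µL of diluent, still read against 40%. Why stop there? By 1:40, you begin diluting real positives out of sight.

Now check that setting. First, gather sera from culture-confirmed dolphins. Gather dozens of negatives too, from animals under human care with no wild contact, no compatible illness and previous negative tests. Your stranded animals cannot fill that role, because their status is unknown.

Second, run both panels in duplicate at 1:5, 1:10, 1:20 and 1:40.

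Third, compute percent inhibition as 100 × (1 − sample optical density / negative control optical density), and plot both groups at every dilution.

Fourth, discard dilutions that give any false positive, and take the remaining one that finds the most confirmed cases.

Fifth, try your choice on independent reference sera if you can, and give confidence intervals for sensitivity and specificity.

Only then should you retest the freezer and model antibody status against year, allowing for age and location. Don't overturn positives because Rose Bengal disagrees, since that test can miss infected dolphins.

Finally, tell the agency the limits. The 1:20 setting is provisional and rests on few infected animals. Faint or early responses may go undetected, and degraded carcass serum may behave differently from your captive negatives. Your trend describes exposure, while infection needs culture and PCR. If they later add seals or porpoises, or change kits, titrate again.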